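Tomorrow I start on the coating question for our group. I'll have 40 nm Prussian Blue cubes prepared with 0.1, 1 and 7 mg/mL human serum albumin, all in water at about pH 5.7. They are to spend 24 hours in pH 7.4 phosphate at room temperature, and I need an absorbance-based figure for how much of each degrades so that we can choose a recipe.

The first thing anyone would reach for is a tube of each stock diluted in water, labeled 100%. But that would charge all three recipes for a drop that isn't decomposition. Across this coating range, pH 7.4 phosphate pulls the peak from about 710 to 685 nm and takes roughly a fifth off its height in seconds. That is a reversible acid-base response, and extra albumin doesn't prevent it.

How much would it matter? The 7 mg/mL preparation should keep about five sixths of its post-mixing signal over the day. Four fifths times five sixths is two thirds, so I'd report about twice the real decline.

Each cuvette must therefore supply its own starting value in phosphate. I'll have the spectrophotometer blanked and waiting at 690 nm, then add stock, mix and read before touching the next sample. Further readings can follow at 2, 6 and 24 hours. My spreadsheet formula is 100 × that cuvette's current absorbance / its absorbance just after mixing. Multiplying the water values by 0.8 won't do, since a fifth is only approximate.

I also need the pH to stay put, or a drifting sample could pass for a better or worse coating. I'll use one batch of buffer and confirm the pH in parallel tubes at each time point.

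Could something be lost before my first reading? Full recovery after phosphate hasn't been established, so I'll scan matched water and buffer dilutions of each stock straight away and through five minutes. Then I'll bring a newly buffered portion back to pH 5.7, allow for the acid's volume, and note any missing absorbance as possible early loss. I must add the acid carefully, because aggregation near pH 5 raises the readings and could imitate recovery.

I'll rank the recipes by the share of their own first phosphate reading left at 24 hours.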